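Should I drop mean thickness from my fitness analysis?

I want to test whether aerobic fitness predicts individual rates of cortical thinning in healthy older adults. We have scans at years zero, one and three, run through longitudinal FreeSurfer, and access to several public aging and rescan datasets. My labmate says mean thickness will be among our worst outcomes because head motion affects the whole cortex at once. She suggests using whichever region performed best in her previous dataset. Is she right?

Probably not. Shared errors do survive averaging, but real thinning is also correlated across regions, and that survives too. The signal and noise that get averaged away are roughly in proportion, so expect the mean to sit around the middle of the regions or a little higher. Her best region is also a shaky bet, because regional rankings agree poorly from one dataset to another.

The explanation about shared errors is inferred rather than directly measured, so test the ranking with your public datasets. For each measure, get S, the variance of percent-per-year slopes, from similar adults scanned at least four times across more than four years. Remove nonlinear age, sex and scanner effects first. Get E by halving the variance of percentage differences between scans days to weeks apart.

Reliability is S/(S + E/T), with T the summed squared deviations of visit times from their mean, about 4.7 for your schedule. Swap the cohorts supplying S and E, and abandon the mean only for a relevant region that wins consistently. Even that region may be only modestly reliable over three years.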